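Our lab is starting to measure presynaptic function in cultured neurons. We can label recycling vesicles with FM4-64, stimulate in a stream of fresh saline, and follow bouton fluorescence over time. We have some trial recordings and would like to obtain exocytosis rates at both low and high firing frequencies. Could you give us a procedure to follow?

A quick fit to those recordings would probably underestimate exocytosis. The stream removes dissolved dye, but FM4-64 comes off membranes so slowly that some can be taken back in after fusion. Approximately, k(observed) = f × k(true), with f being the share of dye that escapes each time.

The essential remedy is to have a β-cyclodextrin scavenger present while vesicles are fusing. Wash loaded cells with Advasep-7 or Captisol, starting at about 1 mM, and leave it in the flowing saline, together with glutamate receptor blockers, for the baseline and all trains.

Image for a few minutes before stimulating, and discard runs that fade by more than about 1.5% per minute. Used on single boutons, this rule selects against dim ones. Close each run with 100 seconds at 20 Hz, subtract whatever signal remains, and scale to baseline.

Next, obtain k = −(dF/dt)/F by dividing each window's rate of decline by its initial fluorescence. Windows should last about 20 seconds at 20 Hz or 90 seconds at 1 Hz. A single exponential is justified only when k is constant. Hippocampal cultures at room temperature should give a time constant around 30 seconds at 20 Hz, largely reflecting reserve recruitment. At 1 Hz, expect k to drop three- to fourfold over 25 minutes, and report it by window.

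Labs do not all agree on the scavenger's effect, so validate your preparation. Record FM4-64 with and without scavenger, then the faster-dissociating FM2-10 with scavenger. If FM2-10 outruns both, improve clearance before interpreting rates. Also confirm that a short train, measured from the rest before to the rest after, matches the start of a long train in fractional loss per second of stimulation. Do not pool the new rates with your trial recordings.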